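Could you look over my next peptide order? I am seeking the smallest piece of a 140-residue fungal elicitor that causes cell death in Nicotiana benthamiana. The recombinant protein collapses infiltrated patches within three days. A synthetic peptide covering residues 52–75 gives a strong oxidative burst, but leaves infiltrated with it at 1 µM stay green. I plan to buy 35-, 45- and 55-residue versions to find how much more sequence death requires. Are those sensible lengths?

Hold the order, because residues 52–75 may already be enough. A free peptide can trigger the burst without visible death even though the same segment kills on a carrier. Lengthening peptides could therefore inflate your minimum.

Express 52–75, 48–79 and stepwise truncations in E. coli behind an N-terminal His tag and maltose-binding protein (MBP). Purify them on nickel resin and leave MBP attached. Titrate the full-length fusion from about 1 nM to 1.5 µM, then infiltrate everything at one molarity well above its half-maximal dose, such as 1 µM if that dose is in the tens of nanomolar.

Put identically purified MBP and the full-length fusion on every leaf, and compare your free peptide with its matching fusion. Score days two to five in three independent experiments. Call a segment inactive at that dose only if its fusion is intact by mass and repeatedly resembles MBP while a longer fusion kills.

Evidence for this format effect comes from one protein family, so your matched comparison matters. Keep peptides for the burst, and report each minimum with its readout, format and dose.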